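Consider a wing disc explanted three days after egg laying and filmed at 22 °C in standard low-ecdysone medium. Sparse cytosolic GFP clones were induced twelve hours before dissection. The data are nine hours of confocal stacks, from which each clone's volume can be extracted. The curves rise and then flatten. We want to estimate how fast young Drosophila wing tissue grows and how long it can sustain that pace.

A clone adds material in proportion to its size, so dV/dt = g(t)V. Integration gives the mean rate over an interval as ln(V₂/V₁)/(t₂ − t₁).

Now write g(t) = g₀(t)m(t), where g₀ is the rate with adequate support and m describes how well the culture provides it. The movie measures only their product. A flattening curve therefore cannot distinguish an intrinsic limit from failing support, however intact the disc looks. To separate them, we must change the culture.

The standard medium was developed mainly for older discs. Dissection also removes the larval supply of deaminases that clear extracellular adenosine, an inhibitor of fly cell proliferation. This makes adenosine deaminase the first addition to test, ahead of insulin. Methoprene reportedly gives no benefit. The procedure follows.

1. Buffer 47 ml of Grace's medium with 5 mM Bis-Tris, adjust to pH 6.6–6.7, and filter. Add 2.5 ml of fetal bovine serum, 0.5 ml of 100× penicillin-streptomycin and, on the day, 20-hydroxyecdysone to 20 nM.

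2. Add 41.5 µl of fresh 10 µg/ml enzyme to reach 8.3 ng/ml, recording its specific activity. Prepare matching vehicle medium and divide siblings between the two at dissection.

3. Mount under porous polycarbonate on roughly 50 µm spacers. Acquire stacks with 1 µm steps every ten minutes, reserving unimaged controls for phototoxicity.

4. Segment in three dimensions, because the tissue thickens and bends. Average three consecutive frames per hourly volume, plot hourly rates, and score late mitoses.

Siblings should share g₀, so longer growth with the enzyme implicates m. Well-supported clones should double in very roughly eight to ten hours. If nothing improves, examine oxygen, compression and insulin signalling.

The evidence for the enzyme is qualitative and establishes neither the best dose nor that adenosine caused a given arrest. Titrate if needed, and run a pilot before exceeding twelve hours or moving to 25 °C.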